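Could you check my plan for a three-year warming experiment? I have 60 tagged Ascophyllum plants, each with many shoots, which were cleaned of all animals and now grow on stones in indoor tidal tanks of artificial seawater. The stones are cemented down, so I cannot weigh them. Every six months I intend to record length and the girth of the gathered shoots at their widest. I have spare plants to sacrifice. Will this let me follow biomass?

Yes, go ahead. The widest girth becomes unreliable where mussels settle among the shoots, padding the bundle and tying it together so that separation breaks it. Your cleaned plants in artificial seawater have no source of mussel larvae, so moving the tape down to the base would only cost precision. Measure length (L) and maximum circumference (C) on spare plants spanning the expected sizes, weigh them, and fit ln(mass) = a + b ln(L × C²). Apply this at each census, with a bias correction when back-transforming, and keep the tape tension constant.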